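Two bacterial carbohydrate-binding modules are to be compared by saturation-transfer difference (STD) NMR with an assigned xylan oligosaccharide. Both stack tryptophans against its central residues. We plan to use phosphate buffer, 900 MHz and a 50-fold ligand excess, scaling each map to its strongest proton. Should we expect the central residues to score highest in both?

The score depends on staying observable as well as on making contact. Whenever detection carries an additional hurdle, some true positives fall at it. A weak phosphate transporter, for instance, can fail to rescue yeast lacking their own, probably because growth requires it to supply the cell's entire need.

The hurdle in STD is linewidth. In galectin complexes, a contacting residue can broaden until it yields nothing, probably through exchange. High field and aromatic stacking make that worth suspecting here. The centre may score highest, but it could instead vanish with one module, falsely suggesting a preference for chain ends.

Decide between these outcomes before calculating. Record the free oligosaccharide in the same buffer, at the same field and temperature, and compare it with each mixture's unfiltered off-resonance spectrum. Normalize only where there is no marked selective broadening. Where central protons broaden severely with protein, call them probably involved and their STD unmeasurable. Describe that module qualitatively, using both the broadened signals and those with clear STD.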